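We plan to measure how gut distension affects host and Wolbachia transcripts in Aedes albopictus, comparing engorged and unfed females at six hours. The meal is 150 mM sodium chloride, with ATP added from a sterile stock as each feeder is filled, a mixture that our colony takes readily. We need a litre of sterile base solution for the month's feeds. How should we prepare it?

The usual worry is that females won't engorge without blood, but yours already accept this mixture.

The obvious method is autoclaving, and heating a meal before measuring expression does recall a real problem. Where a mixture contains fragile active structures, heat can disable them and mute the response. With plasma, even 56°C can change this mosquito's gene expression and remove the early increase in Wolbachia transcripts.

That requires something in the bottle for heat to damage. Your base is salt and water, with no proteins or other delicate components, and the ATP goes in afterwards. It will be the same solution when it cools, so an unheated comparison would tell you nothing.

Dissolve 8.77 g of sodium chloride in purified water, make it up to a litre, and dispense it into small bottles. Autoclave on a standard liquid cycle at 121°C, let it cool, and add the ATP at feeding as planned.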